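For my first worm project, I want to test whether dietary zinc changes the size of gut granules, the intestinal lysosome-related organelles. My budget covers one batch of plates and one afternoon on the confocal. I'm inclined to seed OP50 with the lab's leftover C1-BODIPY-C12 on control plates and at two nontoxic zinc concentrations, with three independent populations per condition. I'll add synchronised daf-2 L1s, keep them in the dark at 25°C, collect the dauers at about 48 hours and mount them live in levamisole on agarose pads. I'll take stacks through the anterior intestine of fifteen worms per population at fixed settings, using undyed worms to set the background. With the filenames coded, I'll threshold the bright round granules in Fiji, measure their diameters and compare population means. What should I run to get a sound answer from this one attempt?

My weak point is assuming that a bright round object is a gut granule. C1-BODIPY-C12 is a fatty acid analogue, so although it can reach gut granules, it is also incorporated into lipid droplets. Those are round, overlap in size and will be abundant in daf-2 dauers, which store a great deal of fat. If zinc changed fat storage or feeding, I could get a reproducible diameter shift with no change in the organelles I care about. Undyed worms would only set the background, and coded filenames would not tell me what I had measured. I think this risk is high.

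Gut granules have their own blue autofluorescence, which lipid droplets essentially lack, so I can identify them without buying anything. LysoTracker is an alternative, but it costs money and depends on uptake before the larvae stop feeding. Autofluorescence might be dim in dauers, and zinc might alter its brightness, which would make granules look larger or smaller under a fixed threshold. It may also miss a zinc-induced lobe, so my claim has to concern the autofluorescent compartment.

The rest looks sound. Collecting dauers keeps the stage comparable, live mounting avoids fixation damage, and using population means avoids treating thousands of granules as independent. Three populations per condition will only reveal a fairly large effect, but extra worms would do little to change that.

I'll keep the zinc conditions and replication, leave out the BODIPY, and image autofluorescence with the 405 nm laser, setting the exposure on a spare control worm and then holding it fixed. I'll measure each granule's width at half its own peak above local background, in its sharpest plane, so that a brighter granule does not pass for a bigger one. That gives my one afternoon its best chance of measuring the right organelle.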